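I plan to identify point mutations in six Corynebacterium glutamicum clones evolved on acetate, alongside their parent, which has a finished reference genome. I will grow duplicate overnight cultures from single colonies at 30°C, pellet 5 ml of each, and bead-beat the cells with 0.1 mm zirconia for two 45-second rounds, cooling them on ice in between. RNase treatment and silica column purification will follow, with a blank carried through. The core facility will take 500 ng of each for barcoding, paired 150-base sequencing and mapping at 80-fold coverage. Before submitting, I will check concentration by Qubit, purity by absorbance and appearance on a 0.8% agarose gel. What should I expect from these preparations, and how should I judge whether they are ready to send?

These preparations will probably give me a few micrograms of moderately sheared DNA each, comfortably above the 500 ng required. Corynebacterium has a tough, mycolate-containing envelope, so poor lysis is the obvious risk, but zirconia beating breaks it mechanically. Five milliliters of overnight culture holds billions of cells, and even partial breakage should suffice. Incomplete lysis also has no plausible way of favoring one allele in a clonal culture.

The beads will fragment the chromosome, so I expect a broad band or smear from a few kilobases upward. That would matter for long reads, but this library needs inserts of only a few hundred bases. Cooling between rounds limits heat damage, and scattered lesions are unlikely to imitate a mutation present in nearly every read at 80-fold coverage. Residual RNA could inflate the absorbance reading, but I am using RNase and taking the concentration from Qubit.

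Could a real point mutation still escape me? The genome is about 3.3 Mb with moderate GC content, so coverage should be fairly even, leaving only repeats as likely blind spots, and no extraction change would fix those. Sequencing the parent separates existing differences from evolved ones. Duplicate colonies should expose changes that arose during regrowth, while the blank checks for contamination introduced during extraction. I see nothing here that justifies enzymatic lysis or a gentler preparation.

I will proceed as planned and send each sample that supplies 500 ng by Qubit within the core's volume limit, with A260/280 around 1.8 to 2.0, A260/230 near or above 1.8, and most of its DNA above roughly 1 to 2 kb. The blank should have no measurable DNA. I will repeat a preparation only if it is short of material, clearly impure or mostly degraded to a few hundred bases. A smear in the kilobase range is ready to go.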